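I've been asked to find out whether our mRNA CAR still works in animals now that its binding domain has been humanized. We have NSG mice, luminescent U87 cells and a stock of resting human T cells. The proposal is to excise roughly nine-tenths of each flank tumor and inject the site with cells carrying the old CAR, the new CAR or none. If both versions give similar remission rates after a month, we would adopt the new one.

A dead binder could pass that test. In this model, unexpanded T cells with no CAR eliminate most or all remnants within a month, so matching remission rates would tell me almost nothing.

I need about five days of activation and expansion for every arm, with mRNA added the day before injection. Even then, I should expect around half the mock tumors to disappear, which makes early measurement essential. I'll start with injections on days 0 and 5, counting from surgery, and judge each binder by log bioluminescence against same-donor mock cells across days 2–8. Then I'll keep imaging for relapses and slower responses.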